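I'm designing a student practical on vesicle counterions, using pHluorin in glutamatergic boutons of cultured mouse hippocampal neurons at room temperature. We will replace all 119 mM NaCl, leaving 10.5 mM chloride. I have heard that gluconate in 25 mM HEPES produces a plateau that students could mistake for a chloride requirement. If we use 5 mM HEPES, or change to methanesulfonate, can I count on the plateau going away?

Yes. In your preparation, gluconate with 25 mM HEPES leaves reacidification unfinished, and either of those changes restores it completely. Acidification will still take longer than its usual time constant of about 5 seconds, so have the class record until the traces settle.

Give half the benches gluconate and chloride salines in 5 mM HEPES, and the others methanesulfonate and chloride in 25 mM. Demonstrate gluconate in 25 mM yourself to show why equal buffer is an insufficient control. Then have them pool their traces and ascribe only the common slowing to chloride.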